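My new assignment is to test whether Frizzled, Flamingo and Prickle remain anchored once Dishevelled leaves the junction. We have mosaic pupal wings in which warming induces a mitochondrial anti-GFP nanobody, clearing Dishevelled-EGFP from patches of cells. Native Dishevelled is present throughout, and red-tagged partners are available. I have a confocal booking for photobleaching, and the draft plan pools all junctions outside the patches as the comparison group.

Every measurement will need two labels: minutes since induction, and cell rows from the patch, with direction. Native protein may not protect these junctions, because abrupt extraction can destabilize whole assemblies. Prickle can then come loose in untargeted cells on the distal side. Pooling those cells into my comparison group would shrink the difference I am after.

First I will map cytoplasmic Prickle row by row on both sides, using one circle size and avoiding membranes. Reference junctions go beyond the point where that signal reaches baseline, and each wing counts once.

The heat block must sit beside the microscope. I will image straight after 90 minutes at 38°C and hourly thereafter, treating nanobody-free pupae identically. Release may be over within an hour, and null clones may never show it.

For each partner, stable amount is prebleach intensity × (1 − normalized recovery plateau). Frizzled can loosen while Flamingo still looks normal, so I need all three. Recovery timing is poorly established across tools, so a fixed time series comes before the bleaching.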